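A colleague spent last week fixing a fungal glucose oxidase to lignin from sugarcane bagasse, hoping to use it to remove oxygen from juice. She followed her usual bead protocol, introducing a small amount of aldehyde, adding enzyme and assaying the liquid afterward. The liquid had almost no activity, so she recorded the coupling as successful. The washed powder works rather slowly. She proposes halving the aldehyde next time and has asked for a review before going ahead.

I recommend moving the aldehyde content in the opposite direction. Her proposal would make sense on inert beads, where excess bonds are a likely source of damage. Lignin, though, holds protein without any reactive groups. With fewer of them, more of its hydrophobic backbone is available, and that probably inactivates the enzyme. An inactive supernatant says nothing about the condition of what bound.

Her next attempt should run as follows.

First, and most importantly, she should prepare carrier at about 1.5 mmol/g of aldehyde. She should load it beside her original material, and a denser batch if possible, using 5 mg protein per gram and identical contact times. The case for high density is narrow and may not hold for her oxidase, so this comparison matters.

Second, she should quench a portion with sodium borohydride and only then add enzyme. If much of it still binds, noncovalent adsorption is at work.

Third, she should judge the washed powders by their activity per gram. Subtracting supernatant activity from offered activity and dividing by offered activity gives the yield. Dividing bound specific activity by free specific activity gives the recovery.

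Fourth, if good yield accompanies weak recovery and heavy binding to the quenched portion, she should make the surface hydrophilic. That means an overnight incubation with 10 mg/mL polyethyleneimine at pH 10, borohydride reduction, a wash, and an hour with enzyme in 10 mM phosphate at pH 8. Putting glycerol, ethanol or detergent in the binding buffer is unlikely to substitute for this.

Finally, she should extract some coated catalyst with 3 M sodium chloride followed by ethanol and run the extracts on a gel. Protein freed only by ethanol still had hydrophobic contacts. Unextracted catalyst should go through several reaction cycles.

Recovering around a tenth of the activity would be respectable. If almost none survives despite coating, she needs another support.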